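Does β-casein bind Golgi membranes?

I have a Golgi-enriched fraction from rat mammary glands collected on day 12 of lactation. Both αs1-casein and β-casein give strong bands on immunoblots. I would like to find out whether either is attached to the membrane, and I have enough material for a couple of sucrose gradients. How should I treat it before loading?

**Best answer:** Your first instinct is probably carbonate at pH 11.2. However, even adding saponin, DTT and 1 M KCl leaves some luminal protein floating with these membranes, making β-casein look bound.

You need to break up casein micelles while permeabilising. Before pelleting, washing and floating, incubate for 30 minutes at 4°C with 0.1% saponin in 25 mM HEPES-KOH (pH 7.4), 20 mM EDTA, 150 mM NaCl, 5 mM DTT and 0.3% Tween 20. β-Casein should clear while some αs1-casein stays. The evidence is qualitative, so verify that soluble protein disulfide isomerase leaves too.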